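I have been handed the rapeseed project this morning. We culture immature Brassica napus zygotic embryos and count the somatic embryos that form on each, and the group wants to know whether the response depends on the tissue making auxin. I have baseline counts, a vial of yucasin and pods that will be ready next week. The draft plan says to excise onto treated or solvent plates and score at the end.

I need to be able to interpret a zero. Arabidopsis embryos can all die if they meet yucasin straight after excision, and a final count would disguise that as an auxin requirement. One inhibitor-free day lets them survive. That is only one laboratory's observation, and rapeseed may differ, so I will pilot immediate exposure against exposure after a day on plain induction medium. Each gets solvent controls and equal transfers. I will score growth and bleaching separately from embryos, and trust a reduced yield only where the explants stay alive.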